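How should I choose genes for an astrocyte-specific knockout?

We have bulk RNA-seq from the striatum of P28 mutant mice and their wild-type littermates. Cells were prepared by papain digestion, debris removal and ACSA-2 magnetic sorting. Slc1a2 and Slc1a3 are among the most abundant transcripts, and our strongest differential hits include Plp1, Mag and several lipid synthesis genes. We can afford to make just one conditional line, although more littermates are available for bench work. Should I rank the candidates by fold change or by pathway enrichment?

**Best answer**

ACSA-2 eluates from forebrain at this age can contain roughly one O4-positive oligodendroglial cell for every two astrocytes. Debris removal leaves those cells in suspension, and some probably bind the beads through ATP1B2. If their share differs between genotypes, either ranking could send you after a gene from the wrong cell type. Abundant Slc1a2 tells you only which cells are in the majority.

Before choosing, repeat the isolation with O4 depletion first. Another ACSA-2 column alone is unlikely to shed cells that already carry beads.

These are typical amounts for up to ten million cells, so check your kit. Use chilled PBS with 0.5% BSA, 2–8°C incubations and 10-minute spins at 300 × g.

1. Pool about five mice per replicate, dissociate, clear debris and red cells, and apply Fc block for 10 minutes.
2. Incubate with the recommended dose of anti-O4 beads for 15 minutes. Wash, spin and take up in 500 µL.
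3. Run through a rinsed MS column on the magnet, followed by three 500 µL washes. **Save everything that drips through.**
4. Pellet those cells and only now add 10 µL ACSA-2 beads in 100 µL total. After 15 minutes, wash, spin and take up in 500 µL.
5. Capture on a new column, wash three times and elute off the magnet in 1 mL. Repeat on another column.
6. Stain an aliquot for ACSA-2, O4 and viability. Pellet and lyse the rest, allowing for an ultra-low-input library.

Expect purity to move from about 60% to about 85%, but the evidence is slim, so first compare purity and yield in depleted and undepleted halves of one suspension. If either genotype stays well above 5–10% O4-positive, titrate the beads or deplete again.

Then rank the hits that persist. Myelin genes can still appear, and microglia are not removed, so confirm your candidate inside astrocytes by in situ hybridization before breeding.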